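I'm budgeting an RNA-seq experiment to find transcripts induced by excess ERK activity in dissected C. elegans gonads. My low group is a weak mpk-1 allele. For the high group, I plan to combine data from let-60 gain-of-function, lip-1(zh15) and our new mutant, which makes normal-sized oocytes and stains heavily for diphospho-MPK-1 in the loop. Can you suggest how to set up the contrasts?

Two of those "high" labels are unverified, so keep the genotypes separate. A phospho-rich loop can accompany lower output: rskn-1 deletion produces one while easing activated Ras defects and worsening weak mpk-1 defects. Ras's small oocytes are traced to early pachytene activation instead. For zh15, laboratories report conflicting directions.

Before sequencing, stain marked, pooled gonads and score each region. Cross both uncertain mutants into your mpk-1 and let-60 strains, measuring oocytes at 20 and 25 °C. Label a mutant high for that output only if it suppresses mpk-1 and enhances let-60.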